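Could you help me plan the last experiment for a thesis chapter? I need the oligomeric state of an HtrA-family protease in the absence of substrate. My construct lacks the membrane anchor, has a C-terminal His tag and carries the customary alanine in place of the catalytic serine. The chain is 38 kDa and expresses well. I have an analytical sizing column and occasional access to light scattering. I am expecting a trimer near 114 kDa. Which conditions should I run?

Your choice of protein matters more than any running condition, so start by ordering primers to restore the serine. That customary substitution can shift an HtrA from monomers to mostly hexamers, even when you add no substrate. The support for this is limited to a single enzyme, but only a wild-type measurement will tell you whether yours is affected.

Once you have two plasmids differing only at that codon, prepare both proteins without denaturant, using nickel affinity followed by gel filtration. Do not pool only around 114 kDa. Many human and Gram-negative HtrAs are trimers or larger, but Gram-positive ectodomains can rest as monomers, and you could discard the answer.

Next, qualify the wild type. Look for a full-length band on SDS-PAGE, both fresh and after standing for the length of an experiment. Confirm that it degrades β-casein at 37°C with each protein at 10 µM. These domains can often be purified without being inactivated.

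For the measurement, calibrate your column and run the pair at 10, 50 and 200 µM, watching for peaks that move earlier as the load rises. Repeat at several pH values from about 6 to 9, since acidity can break up some assemblies. Put separated peaks through again to see whether they slowly redistribute.

Divide every apparent mass by 38 kDa. A peak in the mid-forties could easily be one flexible chain. Spend your light scattering time on ambiguous peaks.

In the chapter, state what intact, active wild type does without substrate, and specify that the anchor was absent. If the mutant agrees, use it freely afterward. If it forms extra species, label them mutant-associated. You can search those for peptides by mass spectrometry, refold them and add substrate back, but even a peptide-free mutant may behave differently because of the alanine. Should intact wild type prove unobtainable, call your assignment provisional.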